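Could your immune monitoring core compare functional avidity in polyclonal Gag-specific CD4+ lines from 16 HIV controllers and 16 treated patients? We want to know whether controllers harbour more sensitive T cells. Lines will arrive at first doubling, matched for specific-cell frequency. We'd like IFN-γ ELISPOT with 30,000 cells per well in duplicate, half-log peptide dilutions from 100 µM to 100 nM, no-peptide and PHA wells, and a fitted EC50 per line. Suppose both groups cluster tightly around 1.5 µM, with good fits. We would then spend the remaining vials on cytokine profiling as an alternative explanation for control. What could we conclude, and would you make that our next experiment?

Consider a T cell in one of these lines that responds to 1 nM peptide. Even in your most dilute well it receives a hundred times what it needs, secretes IFN-γ and leaves one spot. It leaves one spot at each higher dose too, unless overstimulation silences it. Its less sensitive neighbours join in as the concentration rises, and they alone create the slope from which the EC50 is fitted.

A sensitive minority would therefore appear only as a slightly raised floor. With an EC50 of 1.5 µM and a slope of one, the bulk population already gives about 6% of its maximum at 100 nM. Another few percent could disappear into the fitted baseline or the scatter of duplicates while the fit remained excellent. Matching specific-cell frequency does not match this composition. Harvesting at first doubling limits culture distortion, and no-peptide and PHA wells establish background and responsiveness, but none reveals how far down the response persists.

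You could conclude that the bulk of the responding cells have similar sensitivity under these assay conditions. A dominant population of very sensitive cells would be unlikely, provided the curves fall close to background. You could not conclude that controllers lack a more sensitive subset, and such cells could matter most when antigen is scarce. Cytokine profiling would use up the vials with your original question still open.

We would first spend a portion on extending the titration down to about 10 pM, overlapping the original range and adding replicate wells at the low doses and for background. The comparison would be the fraction of each line's maximal response that persists at low nanomolar doses and below. If controllers show an excess, focus the cytokine profiling on those doses. If they do not, proceed with the broader profiling you planned.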